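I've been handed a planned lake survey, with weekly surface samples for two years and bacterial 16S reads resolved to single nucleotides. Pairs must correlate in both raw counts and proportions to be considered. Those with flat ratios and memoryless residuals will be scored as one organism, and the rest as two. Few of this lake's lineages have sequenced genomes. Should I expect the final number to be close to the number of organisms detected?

Spurious correlation from library size or normalization comes to mind first, but requiring both counts and proportions guards against that. I'm less comfortable with letting synchrony define an individual. Different things driven by the same forces may be indistinguishable over time, while a single category can look divided if its internal mix keeps changing.

In the lake, two species living on the same particles might be scored as one. A species whose seasonal strains carry two gene copies in different proportions might be scored as two. The first error lowers the total and the second raises it, and I have no reason to think that they cancel. The evidence is thin even in the mouth, where it comes from, so I should suspect some wrong calls without predicting their number or net direction.

I'll treat the scores as nominations, since flatness doesn't demonstrate a common cell and autocorrelation doesn't forbid one. I'll classify each pair against a freshwater reference, calculate its identity, and search whatever whole genomes exist for those taxa and their relatives. Taxonomy can separate distant pairs even with few genomes. Exact matches at separate loci in one genome would support merging a tight pair, though with this coverage merges stay provisional. Failing to find both says little when the residents are unsequenced, so I'll report a range, with unresolved close pairs merged for the lower figure and split for the upper.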